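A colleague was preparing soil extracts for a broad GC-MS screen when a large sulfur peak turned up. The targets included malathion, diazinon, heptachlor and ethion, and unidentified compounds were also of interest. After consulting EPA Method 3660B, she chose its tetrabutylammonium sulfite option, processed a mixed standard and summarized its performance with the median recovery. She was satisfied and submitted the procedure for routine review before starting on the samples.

The main weakness is that copper was ruled out too early. The EPA caution about those four pesticides applies to fine powder. With coarse, acid-activated, thoroughly rinsed granules, expect to retain around 85–90% of each from solvent, even after a night in the cold. Sulfite offers no overall advantage in gentleness, takes more handling, and can lose about half of some compounds while its median looks respectable. That matters especially for unknowns, whose losses cannot be checked individually.

I recommend trying granules as follows.

1. Obtain high-purity copper of 10–40 mesh, and accept no powder as a substitute.
2. Treat it with concentrated hydrochloric acid. Give it three washes in ultrapure water, then three in methanol, then three in dichloromethane.
3. Spoon it into the extract, about half a teaspoon at once, until the latest addition keeps its color.
4. Leave it refrigerated overnight, topping up if more darkening appears.
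5. Process triplicate standards this way alongside untreated ones. Carry a treated blank too, as phthalates and adipates can give high backgrounds with either cleanup.
6. Introduce the internal standard after treatment. Percentage recovery is 100 × (treated analyte/internal standard) ÷ (untreated analyte/internal standard).
7. Compare the cleanups at the 10th percentile as well as the median. Inspect every target, since granules also recover a few compounds poorly.
8. Should the four pesticides come back well short of 80%, investigate particle size, acid carryover and dose before giving up.
9. Repeat with a spiked soil extract, deduct what was already present, and confirm that the sulfur signal at m/z 64 and 256 has gone.

The final step is essential because the supporting evidence is slim and confined to clean isooctane. Keep the washes and refrigeration as written, too. Reduced surface area probably protects the pesticides, but its effect has not been separated from theirs.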